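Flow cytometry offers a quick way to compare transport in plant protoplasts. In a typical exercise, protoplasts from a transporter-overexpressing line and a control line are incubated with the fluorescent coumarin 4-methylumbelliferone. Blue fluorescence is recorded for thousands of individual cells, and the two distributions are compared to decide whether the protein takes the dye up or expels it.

Brightness alone cannot settle this question. Plant cells convert the dye to a glucoside that is nearly dark at the usual settings, and the cytometer does not measure the medium. Where conjugation is fast, an exporter may shrink a large hidden store while free dye rises, so brighter cells can contain less coumarin overall. How often this occurs is unknown, and a bulk measurement is needed to check.

Incubate equal numbers of identically treated protoplasts, separate them gently from the medium, and freeze both immediately. Extract the cells with acidified methanol. Bring both fractions into enzyme-compatible buffer and measure dye before and after β-glucosidase, reading all samples at the same pH. Include unfed blanks, and verify complete hydrolysis with authentic glucoside.

The hydrolysed samples give total moles in cells (C) and medium (M). Confirm that C + M recovers a similar share of the dose in both lines, then compare C/(C + M). A smaller fraction, with more dye outside, indicates net export, and the converse indicates import. Neither identifies the chemical form that crosses.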